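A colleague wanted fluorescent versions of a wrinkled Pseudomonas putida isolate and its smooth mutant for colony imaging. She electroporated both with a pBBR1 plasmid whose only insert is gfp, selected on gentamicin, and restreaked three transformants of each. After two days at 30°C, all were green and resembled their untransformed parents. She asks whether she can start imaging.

Yes, she can go ahead. Delivery becomes a concern when a pBBR1 plasmid carries the cyclase gene rup4959. Electroporation has been reported to rearrange those constructs, which could make colonies falsely smooth, so they are transferred by triparental mating. Her insert is just gfp, and the difference in texture existed before either strain received it. Electroporation is appropriate for this ordinary plasmid, and the fluorescence shows that it is doing its job. She should freeze the clones and image them side by side under the same conditions.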